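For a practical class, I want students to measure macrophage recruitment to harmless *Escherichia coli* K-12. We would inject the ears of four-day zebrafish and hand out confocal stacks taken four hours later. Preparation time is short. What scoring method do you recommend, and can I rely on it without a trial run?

You can rely on two things for *Mycobacterium marinum*: at four days, interior counts miss macrophages gathered around the otic vesicle, and at three days, interior counts after four hours work. Neither is established for K-12, so yours needs a trial.

Image the ear and its surroundings in infected and mock-injected wild types. If many recruits lie outside, try adding a band covering the excess over mocks. That measure is unvalidated, so fix its width beforehand and check others. Run this pilot before writing the handout.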